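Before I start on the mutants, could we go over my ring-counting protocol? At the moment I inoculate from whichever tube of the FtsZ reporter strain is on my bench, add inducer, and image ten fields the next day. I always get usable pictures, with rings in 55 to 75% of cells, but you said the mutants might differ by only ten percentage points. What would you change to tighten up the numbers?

I'd fix the inoculum first. Tubes of different ages will reach different growth phases by the next day, and ring frequency follows growth.

- Streak from the freezer and start each replicate from a fresh colony. Dilute the starter so cells grow exponentially for at least five doublings, then image at a fixed OD600, around 0.2.
- Fix the inducer concentration and induction time. Use the lowest dose giving clear rings, since excess tagged FtsZ disturbs division.
- Count at least 300 cells per culture. The 95% sampling margin is about five percentage points there, against nine for 100 cells.
- Choose fields in phase contrast, keep exposures constant, and finish within about ten minutes of mounting.
- Write down what counts as a ring, including partial ones, and score with filenames hidden.

Before starting the mutants, run the reporter this way on four separate days. With a standard deviation near three points, four independent cultures per strain should detect a ten-point difference. At five points, plan on six. If it stays noisy, rescore the same images blind: changing counts implicate scoring, while stable ones point to the cultures or mounting.

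Always grow the parent alongside the mutants and compare within days, treating each culture as one replicate. Record cell size too, since division defects can enlarge cells without changing ring frequency.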